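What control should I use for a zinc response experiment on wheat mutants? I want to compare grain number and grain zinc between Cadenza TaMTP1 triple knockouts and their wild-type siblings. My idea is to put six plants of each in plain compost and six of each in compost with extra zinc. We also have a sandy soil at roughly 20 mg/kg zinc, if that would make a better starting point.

Neither of your compost treatments will yield knockout grain. Plain compost, at around 40 mg/kg, already holds enough zinc to poison these plants' flowers, causing both male and female sterility. You would be comparing zero with zero, with nothing to digest for zinc analysis. The sandy soil won't help, as knockouts reach full height there yet set no selfed seed.

Use a baseline that brings their seed set back to wild-type levels:

1. Identify the genotypes early and rinse all compost off the roots.
2. Move knockouts and wild-type siblings into sand and perlite, mixed 1:1 by volume.
3. Make up 0.005 µM ZnSO₄ with 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES at pH 5.8.
4. Give this three times a week through to ripeness.

Zinc may not have to be quite that low, but this recipe works. Keep it as your control, and create the other treatments by raising only the ZnSO₄ in the same system.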